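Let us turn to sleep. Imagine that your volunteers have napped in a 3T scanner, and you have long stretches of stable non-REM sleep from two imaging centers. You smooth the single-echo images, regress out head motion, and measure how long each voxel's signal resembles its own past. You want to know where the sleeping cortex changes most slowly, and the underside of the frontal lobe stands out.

Slow noise does two things to a voxel at once: it raises the standard deviation, and it prolongs the autocorrelation. Near the sinuses, the noise left after smoothing and routine cleanup appears to be of this kind. So your striking frontal patch could look slow simply because it is badly measured.

How would you find out? Divide each voxel's original mean by its standard deviation over time. That is its temporal signal-to-noise ratio, or tSNR. Now fit a·exp(−bt) + c to the first 100 seconds or so of its autocorrelation. Provided c is below 0.1, the curve falls to 0.1 at ln[a/(0.1 − c)]/b. Plot that time against tSNR. Please do look, because labs have had mixed results, and sleep may differ from waking.

Here is the part to remember. Regress out tSNR at each center, then correlate what remains between centers. A pattern that survives is reproducible beyond tSNR, though it could still be an anatomical artifact. If it vanishes, you have little basis for a claim about sleep.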